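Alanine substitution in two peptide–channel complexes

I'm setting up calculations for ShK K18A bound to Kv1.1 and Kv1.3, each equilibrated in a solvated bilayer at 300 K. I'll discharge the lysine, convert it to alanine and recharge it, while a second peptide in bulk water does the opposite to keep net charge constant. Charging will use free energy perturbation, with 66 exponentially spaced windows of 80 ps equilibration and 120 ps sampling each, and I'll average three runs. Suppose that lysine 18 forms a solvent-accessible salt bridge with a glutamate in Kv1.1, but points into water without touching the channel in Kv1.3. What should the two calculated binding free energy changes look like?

The calculation measures the cost of replacing lysine in the complex minus the same cost in water. An exposed salt bridge makes the bound lysine modestly harder to remove, whereas a lysine already pointing into water has nearly the same surroundings in both states.

If three agreeing runs nevertheless gave a wrong answer, the likeliest hidden cause would be a shared lag in relaxation after each charge change. Water reorganises within picoseconds, however, and exposed side chains generally adjust over tens to hundreds of picoseconds. Each charging leg totals about 13 ns in small steps. Erasing the contrast would require a bias of roughly 1 to 2 kcal/mol specific to one complex, which is plausible for a buried charge or a changed binding pose but unlikely for these exposed sites. A reverse transformation would check for it.

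Another unseen error could come from the large charging energies, since the result is a small difference between them. Here the opposite transformation keeps the box charge constant, and the hydration terms largely cancel, provided the free peptide stays well away from the channel and membrane. Residual errors of several tenths of a kcal/mol are more likely than a reversed ranking.

With the change defined as mutant minus wild-type binding free energy, Kv1.1 should give a positive value, roughly 1 to 2 kcal/mol, corresponding to about five- to thirtyfold weaker binding. Kv1.3 should give a value near zero, within roughly 0.5 to 1 kcal/mol. K18A should therefore be predicted to increase selectivity for Kv1.3.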